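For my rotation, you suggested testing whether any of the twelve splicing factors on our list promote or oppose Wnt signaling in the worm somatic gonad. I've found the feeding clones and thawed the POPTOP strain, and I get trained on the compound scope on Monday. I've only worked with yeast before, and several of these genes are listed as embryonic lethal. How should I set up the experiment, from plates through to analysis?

I'd feed synchronized L1s and image them at L4, which bypasses the embryonic lethality. You'll also need a second readout, because POPTOP alone can't tell promoting from opposing. In the L4 gonad it can brighten when nuclear POP-1 (TCF) builds up, as when the Wnt activator LIT-1 fails to export it.

- Sequence the clones first. Include empty vector (L4440), sys-1 and pop-1 as controls for reduced signal, and pry-1 as a candidate for increased signaling. The brightening may not hold in every tissue or stage, so add lit-1 and check which way yours moves.
- Pour NGM plates with 1 mM IPTG and 25 µg/ml carbenicillin. Grow clones overnight in LB with ampicillin, seed 200 µl per 6 cm plate, and leave for one to two days at room temperature.
- Keep your thawed worms well fed for about three generations. Bleach gravid adults, stopping as the bodies break up (about five minutes), wash three times, and hatch overnight in M9.
- Plate about 100 L1s per clone and grow at 20°C for 44 to 48 hours.
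- Mount on 3% agarose in 5 mM levamisole and image 20 mid-L4s per condition, with the labels coded. Stage by vulval shape, since these knockdowns can slow growth.
- Fix the exposure so that your brightest condition doesn't saturate, and include controls in every session.

In Fiji, outline the same gonadal region on each DIC image, measure mean mCherry, subtract background, and normalize to that day's empty vector. Also score missing gonad arms, a classic sign of Wnt loss. Run three independent experiments and compare log-transformed, background-subtracted run means by ANOVA, with run as a block and Dunnett's test against empty vector.

Splicing factors can affect expression generally, so check hits with POPFOP, which has mutated TCF sites, and a second, non-overlapping clone. Then classify them by GFP::POP-1 localization and cell fate, scoring gonad arms and seam cells (normally 16 per side) after maternal feeding. A bright hit with excess nuclear POP-1 and fewer seam cells may promote signaling. Leave uncorroborated hits unclassified.

If larvae arrest, dilute the culture 1:4 with empty vector bacteria. If nothing happens, feed L4 mothers diluted RNAi and score surviving progeny, because L1 feeding can miss the first gonadal divisions.

Bring spare L4s on Monday to practice staging. Under the dissecting scope, look for a pale crescent halfway along the body.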